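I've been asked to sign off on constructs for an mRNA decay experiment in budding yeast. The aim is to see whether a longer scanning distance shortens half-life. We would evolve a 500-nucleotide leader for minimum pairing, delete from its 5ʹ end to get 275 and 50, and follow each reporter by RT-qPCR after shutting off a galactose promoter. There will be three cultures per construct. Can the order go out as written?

The sampling looks ordinary, so I'll think about the inputs. We call the variable distance, but we supply it as increasing portions of an artificially selected sequence. Selection changes more than the trait being scored, and whatever it has enriched will be dosed right alongside the distance.

What would be enriched here? Avoiding base pairs can favour short cytosine-rich motifs, some reported to repress initiation in yeast. We aren't measuring translation, but that doesn't protect us, since poorly initiated mRNAs often decay faster. The long leader could be unstable because of its motifs, and I'd credit scanning distance. The link to decay is only my suspicion. Still, the deletions also give us three different cap ends, so I couldn't interpret a difference cleanly.

I'll hold the order. These motifs pile up with length and probably exaggerate its effect on translation, so they need excluding before the leader is evolved, along with upstream start codons. I'll ask for a common first 45 nucleotides and start codon context, with deletions made between them, and recheck pairing and junctions in all three. Before any shutoff, we'll confirm transcript starts and measure protein per mRNA. About twofold across the series is my rough guide. If the fall is much larger, I'll search the added segments and have suspect ones rewritten at the same length.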